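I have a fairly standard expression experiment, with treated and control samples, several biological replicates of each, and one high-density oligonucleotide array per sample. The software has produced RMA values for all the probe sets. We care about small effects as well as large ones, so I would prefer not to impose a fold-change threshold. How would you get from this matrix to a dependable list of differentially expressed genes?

In most experiments, thousands of genes do not change, so their log differences should center on zero at every brightness. RMA does not guarantee this, particularly when regulation runs mainly one way. Direct testing can then yield a long list consisting largely of distortion.

Begin with M-versus-A plots, showing log2 difference against log2 average, for the group means and for individual arrays against r, each probe set's mean trimmed by 25% per tail. Flat plots mean you can test immediately. Otherwise, proceed as follows.

1. Exclude control probe sets and call the remaining count N.
2. Rank within arrays and discard the (N − 5000)/4 probe sets with the greatest rank variance. Run four rounds, always re-ranking, to obtain one invariant set.
3. For each array x, fit M = x − r against A = (x + r)/2 by lowess with span 0.25. Use only the invariant set, which helps preserve one-sided biology.
4. Subtract the interpolated fit from all that array's values.

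Test once the plots are level and replicates agree better, and see how the list differs from the uncorrected one.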